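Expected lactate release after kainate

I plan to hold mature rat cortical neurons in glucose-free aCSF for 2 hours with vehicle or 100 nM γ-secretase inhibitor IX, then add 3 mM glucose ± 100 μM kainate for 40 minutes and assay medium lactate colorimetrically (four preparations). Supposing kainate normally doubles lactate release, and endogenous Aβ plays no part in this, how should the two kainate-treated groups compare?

Let's follow the lactate. After two hours without glucose, we restore fuel and add kainate. Sodium floods in, the pumps consume ATP, and glycolysis speeds up. The inhibitor lowers new Aβ production, but we have assumed that Aβ contributes nothing, so any difference needs another route.

The obvious candidate is that γ-secretase also cleaves Notch and other membrane proteins, some of which influence synapses and metabolism. To matter here, losing those cleavages would have to change kainate responsiveness or glycolytic capacity appreciably in under three hours. Much of that signalling works through transcription and protein turnover, and 100 nM is a modest dose that probably inhibits only partly. Meanwhile, 100 μM kainate drives its receptors directly, so subtle synaptic changes should count for little. We would expect a small effect at most.

We might also wonder whether starvation followed by kainate injures the neurons enough to limit lactate output. Some stress is likely, but both groups receive it, and our assumed doubling tells us that the cells can still respond. Injury would separate the groups only if the inhibitor substantially changed survival within this short window, which we have little reason to expect.

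So we should see about the same lactate release in the two kainate groups, each roughly twice its matching glucose-only control, with an inhibitor-to-vehicle ratio near 1. A clear, reproducible loss of the kainate response with inhibitor would make us question the assumption about Aβ, and adding Aβ back would test that.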